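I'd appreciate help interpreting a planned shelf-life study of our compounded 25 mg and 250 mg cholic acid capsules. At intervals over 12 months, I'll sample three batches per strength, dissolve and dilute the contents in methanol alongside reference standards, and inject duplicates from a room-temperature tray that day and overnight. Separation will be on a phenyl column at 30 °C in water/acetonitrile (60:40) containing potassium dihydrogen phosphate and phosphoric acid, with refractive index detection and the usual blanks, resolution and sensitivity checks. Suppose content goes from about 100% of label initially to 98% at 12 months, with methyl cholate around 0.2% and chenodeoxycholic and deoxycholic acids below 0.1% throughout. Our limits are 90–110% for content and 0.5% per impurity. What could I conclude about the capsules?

A fall from 100% to 98% leaves you well above the 90% limit. Two percentage points is also about the size of ordinary assay and capsule-to-capsule variation, so it may not represent any real loss. Chenodeoxycholic and deoxycholic acids typically come with the raw material, and both remain below a fifth of their limit.

The methyl cholate deserves a moment's thought, because you are leaving a carboxylic acid in methanol overnight. Could the ester be forming in the vial? Esterification at room temperature is very slow without a strong acid catalyst, and your diluent contains none. The phosphoric acid is in the mobile phase, which the sample meets only for minutes, as the methanol is diluted and separated from the drug. Even if all of the 0.2% arose in the vial, it would consume only about 0.2% of the cholic acid, and your standards would share that exposure. It would also mean that the capsules contained less ester than you measured, so they would still pass. A steady 0.2% is most simply explained as an impurity present from the start, and the overnight run doesn't change the interpretation.

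For the report, plot content against time for each batch and strength, and confirm that the one-sided 95% lower confidence bound stays above 90% at 12 months. With these values and normal scatter, it should do so comfortably.

You could conclude that both strengths are chemically stable for 12 months in the packaging and storage conditions tested. Content stays within 90–110%, and each measured impurity stays below 0.5% with no sign of accumulation, which supports a 12-month shelf life on content and purity.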